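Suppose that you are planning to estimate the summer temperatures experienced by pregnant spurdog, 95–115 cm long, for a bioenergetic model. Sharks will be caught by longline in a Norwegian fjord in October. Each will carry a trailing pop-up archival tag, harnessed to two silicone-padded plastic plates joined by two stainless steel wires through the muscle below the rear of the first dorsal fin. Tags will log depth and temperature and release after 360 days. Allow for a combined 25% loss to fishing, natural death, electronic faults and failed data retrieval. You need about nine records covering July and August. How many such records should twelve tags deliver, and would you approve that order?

The stated allowance gives 12 × 0.75 = 9 records. Even if that rate is correct and losses are independent, the chance of obtaining at least nine is only about 65%. That might be tolerable for an approximate target, provided the allowance covers every important loss.

However, a tag attached in October must stay on for ten to eleven months to record all of August. Fishing, death, electronic faults and failed retrieval do not include a working tag coming off a living shark. The 360-day setting only fixes the latest intended release.

A buoyant, trailing tag pulls on its harness with every tailbeat, and a metre-long spurdog offers much less anchoring muscle than a large shark. Two wires and padded plates spread the load, but do not prevent wires from gradually cutting through tissue or plates from eroding skin. Cold, deep water should limit fouling, although any spring growth adds drag to an attachment already months old. Early shedding is common with pop-up tags, and the required months fall near the end of this deployment. Sharks that retain their tags may also have chronic wounds, making their behaviour less representative of untagged females.

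The stated facts give no retention rate. Purely for illustration, 50% retention through August would leave four or five records, and 25% would leave about two. Buying more tags is an unreliable remedy because all would share the same wear process.

Twelve tags are therefore likely to deliver fewer than nine summer records, possibly very few, and the order should not be approved for October deployment. Tagging should move to late spring, with release in September, cutting the required attachment time to about four months. The availability of pregnant females in the fjord at that season should be confirmed before purchase.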